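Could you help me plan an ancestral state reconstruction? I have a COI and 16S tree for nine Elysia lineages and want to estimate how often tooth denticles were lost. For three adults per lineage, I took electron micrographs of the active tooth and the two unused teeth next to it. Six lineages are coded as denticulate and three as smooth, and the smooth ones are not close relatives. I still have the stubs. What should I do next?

Recheck the tip states before fitting anything, because those apparent losses could come from which teeth you photographed. An Elysia radula can be smooth in one stretch and denticulate elsewhere, even among the old teeth usually dismissed as worn.

1. Put the stubs back in the SEM, with both limbs exposed from the side. Number positions from the active tooth on an overview.
2. Photograph the full edge of every mature tooth you can reach, including the entire descending limb. This matters most. Do it for all nine lineages, since the denticulate ones could also be mixed.
3. Log each position as denticulate, smooth after tilting, or unscorable if obscured, dirty or broken.
4. Summarise denticulate out of scorable teeth by animal and limb, with your resolution.
5. Keep "smooth" only where both limbs lack denticles. Give mixed radulae an explicit coding and illustrate both edges.

Then run the reconstruction under alternative treatments of the mixed state. A lineage with clear denticles on any tooth has not lost them. Little is known about why mixing occurs, so compare your adults before blaming wear.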